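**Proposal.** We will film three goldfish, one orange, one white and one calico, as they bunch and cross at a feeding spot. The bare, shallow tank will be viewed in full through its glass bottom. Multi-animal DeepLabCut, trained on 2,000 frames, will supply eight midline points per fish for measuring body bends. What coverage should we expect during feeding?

**Review.** Surface ripples would ordinarily be my first query, but filming from below avoids looking through them.

Your period of interest, however, is one in which outlines merge. Software that reconstructs individuals from a pool of detected parts tends to leave gaps then, probably because it cannot settle which parts belong together.

I would expect good coverage of lone fish and broken midlines at the food, so that bends made in competition go undercounted. This is an extrapolation from limited evidence, mainly in mice, where even a generous training set does little to close the gaps.

Please add a pilot of an alternative. For a fixed group with distinct appearances, a single-animal project with individually named parts can recover more correct points during contact. Use `multianimal=False` with 24 parts, such as `calico_head`, and join points only within each fish. Train both modes on the same frames, including many crossings. On held-out feeding scenes, report correct points as a fraction of all hand-labeled points, since dividing by predicted points hides omissions. Adopt the higher-scoring mode, and give that fraction as your expected coverage.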